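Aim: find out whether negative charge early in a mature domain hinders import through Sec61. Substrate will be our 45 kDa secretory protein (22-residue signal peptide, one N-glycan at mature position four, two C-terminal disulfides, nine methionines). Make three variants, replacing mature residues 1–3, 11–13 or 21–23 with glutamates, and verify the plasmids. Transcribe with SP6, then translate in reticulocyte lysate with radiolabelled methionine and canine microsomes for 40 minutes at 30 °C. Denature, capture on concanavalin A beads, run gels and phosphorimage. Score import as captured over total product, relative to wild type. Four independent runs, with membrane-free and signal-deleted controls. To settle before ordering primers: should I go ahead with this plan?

Picture the nascent chain arriving at Sec61. Its signal peptide opens the channel, the mature region enters the lumen, signal peptidase cuts, and oligosaccharyltransferase adds the glycan. Concanavalin A reports only that last event, so we need every imported variant to be glycosylated about equally well.

Several things look safe. Denaturation should expose the glycan whether or not the distant disulfides form. Losing a methionine would dim captured and total product alike, leaving their ratio intact. The membrane-free and signal-deleted controls should reveal nonspecific sticking to the beads.

The chain with glutamates at positions 1–3 has a different journey, however. Its sequon at positions 4–6 is intact, but three negative charges now sit directly beside the acceptor asparagine, where they could alter recognition by the transferase, though some labs see such mutants lose their glycan and others do not. They also adjoin the cleavage site. If cleavage slows, the signal peptide holds that asparagine against the membrane, whereas the transferase needs roughly a dozen residues of clearance. This chain could enter the lumen completely, remain unglycosylated, and wash off our beads.

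The 11–13 and 21–23 variants are much less exposed to either effect. We could therefore see reduced capture only when the charge comes earliest, exactly as the hypothesis predicts, with no difference in import. Neither control would catch this, since neither produces imported, unglycosylated protein. Gel mobility might hint at it, but an uncleaved, unglycosylated chain runs the same inside or outside a microsome.

I am fairly confident that this risk warrants one change, although its size is uncertain. Order the same primers, but score import by proteinase K protection, comparing untreated, protease-treated and protease-plus-detergent portions of each reaction. We would count protected product, whether or not it is cleaved or glycosylated, over total product and relative to wild type. Reduced protection would then support hindered import.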